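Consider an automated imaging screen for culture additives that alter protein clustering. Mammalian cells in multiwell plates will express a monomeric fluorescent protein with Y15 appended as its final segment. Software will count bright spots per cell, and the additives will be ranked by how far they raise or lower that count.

The conventional design appends the tag and equates spots with assembly, but it risks both a weak reporter and a misleading score. In HEK293 cells, superfolder GFP ending in Y15 clusters poorly. Moreover, tagged monomeric Azami-Green clusters without obvious spots, while the tetrameric form makes strong puncta. A spot counter can thus give assembled and unassembled monomers the same score.

Build the reporter with full-length Y15 first, then a short glycine linker, the protein and an HA epitope. Add polarized excitation and detection to the imager. After subtracting untransfected-well background from each channel, compute anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where the intensities are parallel and perpendicular to excitation and G corrects detector bias. Neighboring fluorophores exchange energy, so clustering lowers r even in evenly fluorescent cells.

With a different cargo or cell line, check assembly against untagged wells at similar expression. A screen specifically for visible granules should also include a tagged tetrameric scaffold. For clustering itself, rank the additives by anisotropy and review the images beside it.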